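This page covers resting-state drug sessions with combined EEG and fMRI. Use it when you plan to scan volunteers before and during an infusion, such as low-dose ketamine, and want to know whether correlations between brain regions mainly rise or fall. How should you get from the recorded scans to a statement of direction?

Cleaning can set the direction. In healthy men starting ketamine during EEG/fMRI, tissue or physiological regression yields mostly increases, whereas independent component analysis (ICA) denoising yields mostly decreases.

1. Run your usual model as a reference.
2. Add ICA noise regressors to expose any dependence. They probably reduce artefact but may remove neural signal.
3. Substitute equally many phase-randomised copies, each correlating below 0.1 with its original, to test regressor count alone.
4. Compare the balance of significant rises and falls. Report a shared direction, or show conflicting results together as dependent on cleaning.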